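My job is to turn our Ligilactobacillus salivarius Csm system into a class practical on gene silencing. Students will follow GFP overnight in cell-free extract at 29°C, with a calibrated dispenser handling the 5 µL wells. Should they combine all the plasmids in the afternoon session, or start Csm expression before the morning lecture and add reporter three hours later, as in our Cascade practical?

Beginners' pipetting would worry most instructors, but the dispenser handles the small volumes.

The second option borrows its timing from a different effector. A preincubation gives proteins time to assemble while also letting the reaction around them age, so I can't assume that its net benefit carries over.

For this pair, it doesn't. Cascade represses better after pre-expression, whereas this Csm can lose all evident repression, for reasons still unknown. The class could see matching targeting and control curves and go home believing that Csm silences nothing.

I'll take the afternoon option. Students will combine 1 nM Csm-Cas6-array plasmid, 0.5 nM reporter, 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG with the mix, and start the 16-hour read straight away. Alongside a nontargeting guide, I'll supply several aimed near the start of the transcript, since limited evidence suggests that a late site can hide a working complex too.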